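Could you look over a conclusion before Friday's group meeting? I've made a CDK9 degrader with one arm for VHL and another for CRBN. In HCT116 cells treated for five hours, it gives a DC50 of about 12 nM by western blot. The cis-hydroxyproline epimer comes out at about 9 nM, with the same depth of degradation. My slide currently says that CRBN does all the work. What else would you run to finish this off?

Your epimer still has a working CRBN arm. If it builds up more inside cells, that arm could mask a substantial VHL contribution, so change the slide to "unresolved." Titrate the original degrader in matched wild-type and VHL-knockout HCT116 cells, recording potency and degradation rate. What the knockout loses estimates what VHL adds. Then measure both compounds' CRBN tracer displacement in live and lysed cells, taking live readings before and after five hours. If lysed IC50 values agree but the epimer's live-to-lysed IC50 ratio is lower, it probably has greater exposure.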